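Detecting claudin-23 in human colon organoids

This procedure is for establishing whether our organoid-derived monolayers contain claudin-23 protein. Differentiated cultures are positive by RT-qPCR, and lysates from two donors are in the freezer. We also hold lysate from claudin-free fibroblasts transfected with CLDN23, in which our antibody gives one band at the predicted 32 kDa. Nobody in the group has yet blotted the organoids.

Claudins associate with each other, and some of their assemblies withstand SDS-PAGE. Native protein may therefore sit several times higher than a transfected standard, and an empty monomer region does not demonstrate absence.

1. Prepare organoid cultures with two independent CLDN23 shRNAs and a non-silencing shRNA, because depletion is what identifies the band. Differentiate them equally, as expression increases with maturation.
2. Use a 4 to 20% gel and leave the membrane uncut, so that 15 to 250 kDa is visible.
3. Include the fibroblast lysate to verify detection and mark the monomer.
4. Inspect each lane from top to bottom. About 130 kDa is a candidate position, but that expectation comes from a single colonic line and may not carry over to organoids.
5. Count any band reduced by both shRNAs as claudin-23, and check for weaker junctional staining as corroboration.
6. Report its mass and your sample preparation. Call a high band knockdown-sensitive and consistent with an SDS-stable oligomer, since size does not reveal composition.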